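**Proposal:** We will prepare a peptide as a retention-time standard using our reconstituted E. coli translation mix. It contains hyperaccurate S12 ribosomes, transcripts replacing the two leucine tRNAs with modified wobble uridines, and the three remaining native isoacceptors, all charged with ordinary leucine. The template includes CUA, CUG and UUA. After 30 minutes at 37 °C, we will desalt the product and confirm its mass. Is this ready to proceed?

**Review:** The mix sets competitors of different strength on a common site, where the weaker ones tend to lose work to the stronger. I would indeed expect the native CUG reader to take some CUA codons, probably because its modifications give it an edge. Hyperaccurate ribosomes block third-position G:A mismatches but permit the C:A pair involved here. If these codons were meant to encode different residues, I would request an evenly matched set made entirely of transcripts.

For invasion to change a product, though, the invader must carry something different. Every one of these tRNAs carries ordinary leucine. Whichever reads CUA, the peptide has the same sequence, mass and retention time, and the proposal makes no claim about which tRNA did the reading. Use the existing mix and prepare the standard as described.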